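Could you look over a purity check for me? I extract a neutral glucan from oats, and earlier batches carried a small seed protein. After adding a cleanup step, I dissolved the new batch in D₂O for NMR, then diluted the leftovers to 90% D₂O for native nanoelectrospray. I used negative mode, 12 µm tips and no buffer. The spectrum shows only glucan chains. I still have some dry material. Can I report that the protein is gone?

Calling this batch protein-free could credit your cleanup with something the solvent did. D₂O can almost erase protein signals in negative mode, probably by spreading them over many sodium adducts. Neutral polysaccharides are largely spared, so strong glucan peaks offer no reassurance.

The decisive step is to dissolve your dry material in H₂O and spray it at the same concentration and tip size. Add matched samples at 10, 25, 50 and 90% D₂O, recording both polarities from each tip without retuning, and replicate them.

If protein appears, divide its strongest peak's signal-to-noise in H₂O by that in each D₂O sample. Look for adducts about 22/z apart, or 21/z where sodium replaces deuterium. Growing adduction with a much greater loss in negative mode implicates the solvent.

For samples that must stay deuterated, try 1 µm tips, ammonium acetate or roughly 100 V of in-source activation, depending on your instrument. Recovery will be partial. Few proteins have been examined, so include an older, contaminated batch as a control, and confirm purity with an independent protein assay.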